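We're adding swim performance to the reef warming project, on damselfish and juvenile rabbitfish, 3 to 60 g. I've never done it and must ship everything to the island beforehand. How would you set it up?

I would measure critical swimming speed in two tunnels, about 5 L for fish up to roughly 10 g and 30 L or more for the rest. The flow should reach at least 120 cm/s, as reef fish are fast. The larger tunnel alone will do if freight is tight. If you also want oxygen uptake, add one of about 1 to 1.5 L, since the smallest fish give little signal in large volumes.

Each fish's cross section (π × depth × width / 4) should block under 5% of the working section, or nearer 2% if absolute speeds matter. Even just under the usual 10%, faster flow around the body and cramped tail beats can lower critical speed more than the standard correction restores. The 5% is a precaution, unconfirmed for reef fish, so check by swimming size-matched fish in both tunnels.

Fast fish for 24 hours and settle them for an hour or two at 0.5 to 1 body length per second, at their treatment temperature. Add one body length per second every ten minutes until they stay on the rear grid for five seconds. Critical speed is the last completed speed plus the increment multiplied by the fraction of the final step swum. Expect three fish per tunnel per day.

Ship a flow meter, oxygen meter, heaters, controllers, a chiller, aerators, and spare pumps, seals and fuses. The chiller matters because motors and tropical air will warm your controls. Check the island's power supply, and pack thick gloves for the venomous rabbitfish spines.

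Above all, rehearse complete trials at home, then pack everything you touched. Reserve the first two island days for recalibration and pilot fish.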